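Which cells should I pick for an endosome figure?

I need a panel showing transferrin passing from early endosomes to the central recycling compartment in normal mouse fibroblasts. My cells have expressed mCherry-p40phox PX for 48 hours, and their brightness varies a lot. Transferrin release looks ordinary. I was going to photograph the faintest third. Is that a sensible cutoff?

Make the figure with probe-free cells, and stain endogenous EEA1 after fixation to mark early endosomes.

The PX domain occupies the PI3P that early endosomes need to supply the central compartment. As with Vps34 inhibition, Rab11a can end up in peripheral puncta while transferrin collects in swollen Rab5 endosomes. Faint cells can lose central transferrin too, so your cutoff guarantees nothing. Ordinary release is no reassurance either, because transferrin seems able to leave directly from early endosomes.

If the probe must appear, derive the cutoff from measurements. Give cells labelled transferrin for 45 minutes, then stain Rab11a and locate centrosomes with γ-tubulin. Take full confocal stacks, since about one normal cell in five has its cluster beneath the nucleus. Plot the central share of Rab11a, and the three-dimensional Manders overlap of transferrin with Rab11a, against mCherry intensity. Accept only a range that matches untransfected cells, mCherry alone and non-binding PX R57Q. There may be no such range, and whether very weak or brief expression is harmless remains unsettled.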